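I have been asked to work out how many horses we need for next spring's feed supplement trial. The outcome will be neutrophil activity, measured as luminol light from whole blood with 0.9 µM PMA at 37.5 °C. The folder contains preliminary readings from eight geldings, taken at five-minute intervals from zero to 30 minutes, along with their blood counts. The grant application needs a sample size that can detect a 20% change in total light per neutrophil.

Ordinarily I would integrate these traces and put their variance into a power formula, but these areas probably cover only the start of the response. Under these conditions, horse blood peaks near 55 minutes, well after the 10–15 minutes familiar from pigs or deer. Early differences mix speed with strength, so I would be sizing the trial for the wrong quantity.

I will plot the traces first, since the evidence for that timing is slim. If they are still climbing at 30 minutes, no calculation will reliably recover the missing part. I will request fresh runs, read every five minutes for 90 minutes or more, and extended until each curve is clearly descending.

Then I can divide by neutrophil count and integrate over a common window. For 80% power at a two-sided 5% level, horses per group ≈ 16 × (s/d)², where s is the standard deviation of the areas and d is 20% of their mean. Eight horses give only a rough s, so I will quote a range. The budget must also cover the longer runs.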